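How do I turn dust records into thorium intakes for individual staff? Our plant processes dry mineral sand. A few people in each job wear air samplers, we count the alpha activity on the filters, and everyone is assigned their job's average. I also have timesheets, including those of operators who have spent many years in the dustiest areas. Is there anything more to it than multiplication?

Best answer: Multiplying job-average concentration by hours and breathing rate can understate intake severalfold, because samplers miss coarse dust and colleagues differ. Verify sampler efficiency, grouping and breathing rate, then check your most exposed operators against repeated 24-hour urine measurements or lung counts, where detectable. Subtract unexposed controls' background and divide by the ICRP model prediction for inhaling 1 Bq/day of slowly dissolving (Type S) dust over their service. Compare that intake with air estimates for the same years, and investigate persistent gaps. Evidence on the shortfall comes from one industry, so apply no blanket multiplier.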